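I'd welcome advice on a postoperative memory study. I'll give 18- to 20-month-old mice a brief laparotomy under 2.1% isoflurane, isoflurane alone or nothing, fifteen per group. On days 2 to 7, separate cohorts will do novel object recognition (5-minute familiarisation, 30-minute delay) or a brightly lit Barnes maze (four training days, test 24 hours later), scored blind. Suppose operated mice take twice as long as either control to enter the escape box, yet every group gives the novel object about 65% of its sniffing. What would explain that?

The Barnes test requires hippocampal spatial memory lasting 24 hours, whereas recognising an object after 30 minutes relies more on perirhinal cortex, so one can fail while the other survives.

Could the mice simply be sore or anxious? Slowness alone would require roughly halved speed on day 6 or 7, when movement has usually recovered from a brief laparotomy. Marked anxiety also fits poorly with their normal preference for novelty. Your maze recordings should show longer paths and more wrong holes at normal speed.

Since isoflurane alone had no effect, the likeliest explanation is that surgery impaired spatial learning or retention while sparing short-term object recognition.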